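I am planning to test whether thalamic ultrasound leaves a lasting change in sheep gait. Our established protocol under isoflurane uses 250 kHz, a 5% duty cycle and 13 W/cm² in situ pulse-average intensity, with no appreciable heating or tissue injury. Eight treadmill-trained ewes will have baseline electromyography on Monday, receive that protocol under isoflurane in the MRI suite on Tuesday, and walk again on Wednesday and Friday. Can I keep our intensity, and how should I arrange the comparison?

Yes, keep 13 W/cm². Settings established under anesthesia become a problem when sheep are awake during sonication, because they may shake their heads or lurch even at doses that leave tissue intact. Those experiments need brief individual tests and often end at about a third of the original intensity. Your ewes receive all their ultrasound under isoflurane, and the beam is off whenever they walk, so there is no awake exposure to adjust.

Randomize the animals to thalamic, off-target and no-ultrasound conditions, or use a crossover with enough time to return to baseline. Match the intensity in the off-target condition. Give every condition the same anesthetic duration and handling, since recovery itself could alter gait.

Keep belt speed and electrode positions constant across days. Record both hind limbs, use video to remove stumbles, and calculate 100 × (follow-up amplitude − baseline amplitude) / baseline amplitude from the rectified signals. Compare conditions with the ewe as the unit of analysis. Report confidence intervals, because suppression can fade within minutes and little may remain by Wednesday.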